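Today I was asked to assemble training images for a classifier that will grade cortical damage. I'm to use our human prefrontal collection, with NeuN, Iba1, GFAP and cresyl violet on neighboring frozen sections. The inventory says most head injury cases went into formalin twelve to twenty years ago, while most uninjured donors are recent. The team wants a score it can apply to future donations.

What would the classifier actually learn? Years in fixative can wash out NeuN, Iba1 and cresyl violet while making GFAP heavier. Faint neurons beside dark astrocytes look like injury, so I could end up with a convincing detector of storage time.

My biggest decision comes before imaging, since software cannot recover neurons that never stained. I can't pick by reputation or clonality. Abcam's rabbit monoclonal ab177487 is fine at a year but liable to go blank from five. Their mouse monoclonal ab104224 can hold up for twenty, with some fading, so I'll start there at 1:5,000.

That advice rests on little evidence, and other groups' experience varies, especially for GFAP. I'll try our most and least recently fixed blocks and look for stained nuclei throughout the gray matter. If the old one is empty despite visible Nissl-stained neurons, I'll test another antibody.

Then I'll lock the development time and camera settings and plot each marker's donor average against fixation years. I also need long-stored controls and recent injury cases, so that both training and test sets are matched. One global brightness adjustment won't fix stains drifting in opposite directions.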